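The nuclease MAD7 is meant to disrupt chosen genes, which requires it to enter the nucleus. In the yeast Komagataella phaffii it edits poorly with a nuclear address tag that serves Cas9 well. A tag from the yeast's Set7 protein usually does much better, possibly by improving delivery, though that is untested.

Similarly, a fluorescent NADPH sensor with a long linker between its halves works in a tube, yet fails to collect in mitochondria despite a suitable targeting peptide. Shortening the linker restores delivery, for unknown reasons. In neither case does success elsewhere guarantee that the tool will be where it is needed.

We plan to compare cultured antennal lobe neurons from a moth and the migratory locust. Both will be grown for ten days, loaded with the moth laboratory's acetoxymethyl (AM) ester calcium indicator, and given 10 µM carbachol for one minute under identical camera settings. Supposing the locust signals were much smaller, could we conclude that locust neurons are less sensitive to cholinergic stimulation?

Here too a tool is entering a new setting with its location unverified, and a misplaced tool understates activity. The indicator stands for the nuclease or sensor, and the cytosol for the nucleus or mitochondrion. The mechanism is different, and there is no tag or linker to repair: cultured locust neurons rapidly shift several common AM dyes into internal compartments and out of the cell. Expelled dye is lost, while trapped dye glows without following cytosolic calcium. A difference in dye handling could therefore pass for a difference in sensitivity.

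The conclusion would not follow, because a good moth protocol may leave little working dye in a locust neuron. Start instead with Cal-520 AM, loading the locust cells at 8 µM for 90 minutes at 30 °C, and validate that same indicator in both species. Finish every recording with 5 µM calcimycin, an ionophore that raises calcium independently of receptors. Once it gives clear signals in both, compare carbachol responses as percentages of each cell's calcimycin response.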